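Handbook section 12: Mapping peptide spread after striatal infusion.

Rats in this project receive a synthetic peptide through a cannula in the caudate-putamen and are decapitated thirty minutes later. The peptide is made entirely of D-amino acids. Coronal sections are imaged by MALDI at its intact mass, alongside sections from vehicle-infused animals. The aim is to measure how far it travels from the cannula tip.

1. Confirm the target. Endogenous neuropeptides such as enkephalins call for heating the fresh brain at 95 °C before freezing, because cold only pauses peptidases. Those enzymes leave an all-D peptide essentially untouched, so ordinary freezing is right here.
2. Dissect and snap-freeze promptly, without heating, to stop further diffusion.
3. Keep the brain wrapped at −80 °C so that it does not dry out.
4. Section, thaw-mount and dry quickly to limit smearing.
5. Apply matrix and image as usual, using the vehicle sections to identify background peaks.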